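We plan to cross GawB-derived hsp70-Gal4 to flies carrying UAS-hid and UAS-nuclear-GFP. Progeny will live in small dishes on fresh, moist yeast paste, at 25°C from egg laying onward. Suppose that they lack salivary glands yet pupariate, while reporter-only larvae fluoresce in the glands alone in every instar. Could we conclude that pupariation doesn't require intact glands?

You are trusting one driver to single out one organ. That goes wrong when the driver is also active in overlooked cells, whose loss gets blamed on the target. It probably explains why the supposedly gland-specific AB1, C147, T155 and 34B yield no surviving larvae with hid.

For that to happen, Gal4 must reach some vital tissue. Your construct is constitutively active in the glands, and at 25°C it stays well below the 30°C or so at which heat can induce it body-wide. Moist paste also suits glandless larvae. These are the conditions in which the method works, so run the cross as planned, without heat shock. With that result, you could report that larvae can pupariate without intact glands on soft food.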